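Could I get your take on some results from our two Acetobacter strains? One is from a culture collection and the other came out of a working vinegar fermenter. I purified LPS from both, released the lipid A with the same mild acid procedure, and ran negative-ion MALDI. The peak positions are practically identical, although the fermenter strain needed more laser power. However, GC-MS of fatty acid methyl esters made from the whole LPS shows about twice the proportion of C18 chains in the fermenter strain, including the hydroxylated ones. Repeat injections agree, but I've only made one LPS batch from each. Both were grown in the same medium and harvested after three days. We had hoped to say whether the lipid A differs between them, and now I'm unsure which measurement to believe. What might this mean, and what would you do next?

Both could be right. My best bet is that MALDI is showing only the lipid A that releases and ionizes easily, while GC-MS sees the whole preparation. Some Acetobacter lipid A lacks phosphate and is attached to the core through acid-resistant Ko in place of Kdo, so a C18-rich population could be missed. Needing more laser power fits that, although salts would do the same. One procedure can cleave even closely related strains unequally, so compare equal amounts of each LPS before and after hydrolysis on a silver-stained gel. A surviving ladder or intact band means incomplete release.

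The other main possibility is a co-purified lipid. Ordinary phospholipids would explain extra C18:1, but the hydroxylated chains would need another source, such as ornithine lipids. Also compare relative peak intensities, especially 28 Da apart, since identical positions can hide different proportions.

Next, wash some of each LPS with chloroform/methanol, hydrolyze it, and run GC-MS with an internal standard on the wash, the extracted lipid A and everything left over, including the interface. Use acid methanolysis strong enough to release amide-linked chains, and follow 3-hydroxy C18 separately.

An excess in the wash indicates contamination. In the leftovers, it suggests incomplete release or extraction, so try longer hydrolysis or MALDI of intact LPS. In the lipid A extract, it supports a real difference, which I'd pursue with positive-ion MALDI and MS/MS.

If intact LPS persists, raise the acid stepwise, sampling hourly, and use the mildest conditions that clear it. Confirm the spectrum by a second hydrolysis method, and run the other strain under both original and stronger conditions to reveal acid damage.

Before claiming a strain difference, repeat with three independent cultures each, matched by growth phase, because three days may leave these strains in different physiological states.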